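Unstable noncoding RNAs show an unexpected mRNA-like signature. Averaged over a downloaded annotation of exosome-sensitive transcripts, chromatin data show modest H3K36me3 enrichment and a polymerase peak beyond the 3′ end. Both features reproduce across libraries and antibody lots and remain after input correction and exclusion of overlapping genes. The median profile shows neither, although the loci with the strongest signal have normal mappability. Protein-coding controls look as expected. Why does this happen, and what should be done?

The likeliest explanation is that a minority of loci dominate the mean, since the signal is reproducible but absent from the median. They may not be exosome-sensitive in your cells: downloaded lists can include stable transcripts, snoRNA hosts, long spliced lncRNAs and misclassified mRNAs.

Retest membership first, using replicated, stranded RNA-seq from matched control and exosome-depleted cells. Confirm entries that rise roughly twofold or more along their length, and try nearby cutoffs. Good coverage without stabilisation argues against membership, though other nucleases may degrade the RNA. Low coverage leaves an entry undecided. Plot the full, confirmed and unconfirmed sets separately. If the signature is concentrated in unconfirmed entries, don't attribute it to the class.

Sort heatmaps by H3K36me3, check whether the same loci supply the polymerase peak, and replot without the top 5 to 10%. Then inspect about twenty of them against current annotation and stranded RNA-seq. Exosome sensitivity doesn't exclude conventional elongation and termination, so splicing, greater length and a used polyadenylation site at confirmed loci would support a true mRNA-like subset, which should be plotted separately.

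The next possibility is transcription from a neighbour, since excluding overlaps misses readthrough and nearby promoters. Continuous nascent signal from an upstream gene indicates readthrough, while H3K4me3 or CAGE signal at the downstream peak indicates another promoter. Exclude loci within about 5 to 10 kb of active genes (much less in yeast), and correct any boundaries that disagree with nascent transcription.

Describe the class from the confirmed set, and report the median and heatmap alongside the mean.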